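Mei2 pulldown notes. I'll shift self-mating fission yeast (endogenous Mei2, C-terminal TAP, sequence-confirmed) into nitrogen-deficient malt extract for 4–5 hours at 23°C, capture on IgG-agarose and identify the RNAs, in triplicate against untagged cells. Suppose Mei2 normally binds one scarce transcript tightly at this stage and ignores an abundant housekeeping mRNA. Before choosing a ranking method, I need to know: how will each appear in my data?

A self-mating cell moved into nitrogen-poor medium senses starvation, begins arresting in G1, and induces Ste11 and its targets, including mei2. Over the following hours it exchanges pheromone, fuses with a partner and, once Pat1 is inhibited, enters meiosis. At 4–5 hours and 23°C, the culture will be a mixture weighted towards the early steps. Cells not yet at the binding stage dilute the yield but do not reverse enrichment. A brief, cold harvest without fresh nitrogen gives the others little opportunity to leave that state.

Within those cells, Mei2 carries a TAP tag near its essential C-terminal RNA-binding domain, so interference is a fair concern. To change the outcome, however, the tag would have to largely abolish binding or stall development. It is appended to an intact protein expressed from its own promoter, and C-terminal fusions are generally compatible with Mei2 function. Because Mei2 is essential for meiosis, normal sporulation of the tagged strain provides an easy check, and serious impairment is unlikely.

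At lysis, the tightly bound transcript should stay with Mei2 and be carried onto the IgG beads. The housekeeping mRNA has no such attachment, but it is so plentiful that the small fraction sticking to agarose and surviving the washes can still outnumber the true target. That sticking occurs equally in untagged extract.

The scarce transcript should therefore appear at modest abundance but strongly enriched in tagged over untagged pulldowns. The housekeeping mRNA should appear in both, possibly with the higher raw signal, but with a ratio near one, or somewhat lower if true targets take up much of the tagged library. Ranking should use enrichment over the untagged control, with a minimum signal threshold or shrinkage to stabilize ratios when the control is near zero. Ranking by raw abundance could put the housekeeping mRNA first.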